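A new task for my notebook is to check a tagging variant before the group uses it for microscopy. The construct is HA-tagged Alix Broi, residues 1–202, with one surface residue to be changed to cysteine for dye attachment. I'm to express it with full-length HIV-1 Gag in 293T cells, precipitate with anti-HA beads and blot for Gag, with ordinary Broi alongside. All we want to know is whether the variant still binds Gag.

Could a healthy Gag band be hiding anything here? That happens when a bait holds its partner at two sites and one can carry the pull-down after the other fails. Bro1-V is such a bait, since it reaches NC through Bro1 and p6 through the V domain. With that fragment I would want Gag deletions.

But Broi stops at residue 202. It has no V domain, so it relies on NC to pull down Gag, and there is no p6 contact to cover for a loss. Removing p6 would leave me testing the same interaction again. Full-length Gag is the right partner, and I can do the standard experiment.

First, I'll use the exact HA-tagged variant intended for microscopy, paired with wild-type Broi in the same vector. The answer has to apply to the protein we will really use.

Second, I'll transfect each with the same amount of Gag plasmid. A third dish gets Gag and empty vector, so that I can see how much Gag sticks to the beads without bait.

Third, I'll lyse the dishes together and save some of each lysate as input. Gag levels should match, and the variant should be expressed about as well as wild type. If it is much scarcer, I'll adjust the transfection before interpreting a faint band.

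Fourth, I'll precipitate and wash all samples identically, then blot for HA and Gag. Wild type must recover Gag clearly above the empty-vector lane, or the run is uninformative. I'll compare Gag signal per amount of precipitated bait and repeat with fresh transfections.

If the variant recovers clearly less Gag, I'll choose another position for the cysteine. If it recovers about as much as wild type, I'll conclude that Gag binding is preserved and pass it on for microscopy.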